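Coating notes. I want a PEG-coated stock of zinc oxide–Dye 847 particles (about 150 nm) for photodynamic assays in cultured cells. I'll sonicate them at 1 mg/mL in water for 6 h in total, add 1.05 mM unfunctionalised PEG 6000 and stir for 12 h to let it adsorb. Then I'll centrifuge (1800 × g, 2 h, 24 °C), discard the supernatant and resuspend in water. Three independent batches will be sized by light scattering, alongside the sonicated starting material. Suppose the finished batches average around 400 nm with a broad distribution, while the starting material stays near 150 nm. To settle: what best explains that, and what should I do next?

Let's follow one particle. After sonication it measures 150 nm and is kept from its neighbours mainly by surface charge. During the 12 h stir, PEG settles on it through weak contacts, with no anchoring group. PEG 6000 adds only a few nanometres, so a coating cannot explain 400 nm. We are looking at clusters.

Could they form during the stir? Zinc oxide dissolves slightly and shifts the pH, which can weaken its charge, and free PEG at about 6 mg/mL can nudge particles together. Both are possible contributors, but that PEG attraction should be modest and disappear on dilution.

Then we spin. By a rough Stokes estimate, a dense 150 nm particle falls several millimetres a minute at 1800 × g. It therefore reaches the bottom early and spends most of the two hours packed against its neighbours, where a thin, mobile PEG layer offers little protection. Next we replace the PEG solution with water, so chains that desorb are no longer replaced. The particle arrives at the sizing instrument stuck to others and possibly partly bare. Light scattering exaggerates large clusters, but this change across three batches is ample evidence of aggregation.

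The likeliest explanation is aggregation during pelleting and resuspension, helped by weak PEG attachment, so we should hold these batches back from the cells. Next we size one batch after the stir and again after resuspension, alongside a PEG-free sample treated identically. If it is still near 150 nm before spinning, we skip the pellet and keep it in PEG, with a matched vehicle control, or use gentle diafiltration. If it has already grown, or we need a coat that survives dilution, we switch to anchored PEG, such as PEG-silane. Finally, we check dye retention and size in culture medium.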